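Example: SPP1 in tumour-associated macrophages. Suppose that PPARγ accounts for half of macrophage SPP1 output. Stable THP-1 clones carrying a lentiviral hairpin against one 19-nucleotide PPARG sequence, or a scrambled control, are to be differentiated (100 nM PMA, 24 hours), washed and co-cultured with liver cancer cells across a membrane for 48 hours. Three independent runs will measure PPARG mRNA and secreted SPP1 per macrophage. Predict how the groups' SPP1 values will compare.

The knockdown macrophages should secrete less SPP1, roughly 55–65% of the scrambled control value if knockdown is good.

Only half of the output depends on PPARγ, so even complete silencing would leave about 50%. Assuming a roughly proportional response, a 70–90% loss of PPARγ removes 35–45% of the total. The hairpin is expressed continuously, so silencing should persist through differentiation and co-culture. Both groups receive the same PMA and cancer cell signals, and expressing SPP1 per macrophage allows for differences in attachment or survival.

Could the hairpin also silence other transcripts? It could, mainly through partial matches to its seed sequence, but such repression is usually modest. To erase the predicted difference, it would have to raise the remaining SPP1 output by more than half, and nothing here suggests an effect of that size or direction. A second hairpin would matter for proving PPARγ's role, but that role is given. Expect lower SPP1 across the three runs, alongside reduced PPARG mRNA.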